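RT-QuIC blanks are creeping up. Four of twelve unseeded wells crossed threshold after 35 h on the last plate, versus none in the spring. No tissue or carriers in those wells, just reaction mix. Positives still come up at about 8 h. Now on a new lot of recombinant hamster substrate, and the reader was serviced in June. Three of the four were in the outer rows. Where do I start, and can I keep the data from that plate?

Start with the new substrate lot, since lots differ in how readily they convert spontaneously, and late blanks with unchanged positives fit that well. Evaporation or altered heating or shaking after the service comes next, although three outer wells out of four is weak evidence. Seed contamination is less likely, but trace amounts can also come up late.

Check the reader settings against your spring protocol, then run one plate comparing old and new lots in fresh reagents, with at least twelve blanks each split between inner and outer wells. Leave seeds off that plate.

If only the new lot misbehaves, thaw a fresh aliquot, pass it through a 100 kDa spin filter and recheck its concentration, replacing the lot if that fails. If edge wells rise with both lots, look for volume loss, improve the seal, fill the perimeter with buffer and have the temperature verified. Scattered positives with both lots suggest contamination or harsher shaking, so try clean pipettes and another reader. If everything stays flat, suspect your previous reagents or carryover from positives.

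Keep the data, but flag the plate. If your established cutoff falls before 35 hours and blanks passed at that point, it can stand. Otherwise it fails, and the 8 hour positives are only provisional. Repeat late or weak positives, and don't choose a shorter cutoff retrospectively.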